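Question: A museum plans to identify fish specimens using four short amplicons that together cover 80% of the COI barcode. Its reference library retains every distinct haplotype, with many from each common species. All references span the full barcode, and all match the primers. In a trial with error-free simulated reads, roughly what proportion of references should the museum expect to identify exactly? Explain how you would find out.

Model answer: Primer failure, the usual concern with a diverse set of animals, is excluded because every reference matches.

The important feature is that an incomplete observation must exclude every alternative in a densely populated library. Success then depends on each entry's closest neighbours. If even one differs only at unobserved positions, the entry cannot be singled out, and the more close neighbours it has, the likelier that becomes.

Here the neighbours are haplotypes of the same species, often a base or two apart, and the unobserved positions are the remaining fifth of the barcode. We should suspect that uniqueness will be well below what the coverage suggests, especially in heavily sampled species. The museum could otherwise promise exact haplotypes where it can deliver only species.

No percentage follows from the information given. In bacterial 16S, six perfect amplicons with similar coverage uniquely identify only about 40% of unclustered Greengenes sequences, against 21% for V4, although they make the ambiguous groups far smaller. That shows how large the shortfall can be, but the fish library needs its own count.

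Extract the four regions from every reference, excluding primers and any bases beyond the reads. Group references that agree in all four, and divide the number standing alone by the total. Plan from that fraction, and report the other haplotypes as groups.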